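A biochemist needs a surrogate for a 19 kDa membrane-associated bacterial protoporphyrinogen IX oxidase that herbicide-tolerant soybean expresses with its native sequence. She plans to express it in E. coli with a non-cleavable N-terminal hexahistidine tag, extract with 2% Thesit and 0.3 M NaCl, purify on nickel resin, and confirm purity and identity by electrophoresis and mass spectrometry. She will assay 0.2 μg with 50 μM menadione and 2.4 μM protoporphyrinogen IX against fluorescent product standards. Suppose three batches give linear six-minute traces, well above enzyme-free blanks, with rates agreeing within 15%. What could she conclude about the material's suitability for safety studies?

Small bacterial protoporphyrinogen oxidases of this kind use bound flavin to pass electrons from protoporphyrinogen IX to a quinone, here menadione, yielding fluorescent protoporphyrin IX. Turnover therefore requires folded protein with its cofactor in place. The substrate also oxidises spontaneously, but the enzyme-free blanks account for that. Linear traces well above them, with rates within 15%, show that she can reproducibly make active enzyme.

The uncleaved tag is the obvious difference from the soybean protein. To matter, it would have to change the folding or function appreciably. It adds only roughly 1 kDa at one end, leaves the native sequence intact and evidently permits catalysis, so it gives her no good reason to reject the material.

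With purity and identity confirmed, she can conclude that she has a consistent, functional surrogate suitable to take forward for digestibility, heat stability and toxicity studies. The formal claim of equivalence will rest, as for any surrogate, on the usual comparison with the soybean-produced protein for size, immunoreactivity, glycosylation and activity.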